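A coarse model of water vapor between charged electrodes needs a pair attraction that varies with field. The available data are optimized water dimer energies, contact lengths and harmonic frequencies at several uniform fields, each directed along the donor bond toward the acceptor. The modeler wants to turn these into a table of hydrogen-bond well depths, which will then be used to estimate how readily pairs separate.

Take each well depth from the dimer's binding energy against monomers optimized and aligned in the same field. The reason follows from what each calculated energy contains.

To second order, an aligned species with dipole μ and polarizability α has

E(F) ≈ E(0) − μF − αF²/2.

When a pair separates, both fragments remain in the field. Separation therefore costs

D(F) = E_donor(F) + E_acceptor(F) − E_dimer(F) ≈ D(0) + ΔμF + ΔαF²/2,

where Δ means the dimer's value minus the monomers' sum. Tabulate the direct energy difference, which includes deformation and reorientation costs. With zero-field references, the monomers' field terms would never be subtracted and would masquerade as attraction.

The contact length marks where the energy's slope vanishes, and the force constant gives its curvature there. Neither fixes the depth, so D can grow at nearly constant length.

Stronger bonding also softens the donor O–H stretch, making ν(F) − ν(0) a qualitative check above roughly 0.5 V/Å. However, the field shifts isolated molecules too, so compute that control. Near 0.5 V/Å, a red shift can accompany marginally weaker binding. This onset is only loosely established, so locate it from your own D values.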